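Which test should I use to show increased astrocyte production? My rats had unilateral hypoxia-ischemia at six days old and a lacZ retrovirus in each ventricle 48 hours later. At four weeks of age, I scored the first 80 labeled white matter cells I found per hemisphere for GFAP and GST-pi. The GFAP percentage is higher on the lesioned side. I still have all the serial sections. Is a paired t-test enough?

No test of those percentages can show that more astrocytes were made. Stopping at 80 cells hid each hemisphere's total, and the lesioned total is probably smaller. Two days after the insult, the dividing progenitors that take up retrovirus are depleted, even though the rare stem cells survive and expand.

Go back to your sections and count all labeled white matter cells in a matched, evenly spaced series. For each rat, divide the lesioned total by the contralateral total to get R. Then calculate:

Astrocyte count ratio = R × (lesioned GFAP fraction / contralateral GFAP fraction).

A share that rose by half, for example, means more labeled astrocytes only if R exceeds two thirds. Run your paired comparison on the counts and show the fractions alongside. Repeat for GST-pi, keeping faint and double-negative cells separate because they may be immature.

Use your own R, as the size of this deficit is poorly established. Also hold off on claiming a fate switch. Selective death of oligodendrocyte founders or their progeny could produce the same shift.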